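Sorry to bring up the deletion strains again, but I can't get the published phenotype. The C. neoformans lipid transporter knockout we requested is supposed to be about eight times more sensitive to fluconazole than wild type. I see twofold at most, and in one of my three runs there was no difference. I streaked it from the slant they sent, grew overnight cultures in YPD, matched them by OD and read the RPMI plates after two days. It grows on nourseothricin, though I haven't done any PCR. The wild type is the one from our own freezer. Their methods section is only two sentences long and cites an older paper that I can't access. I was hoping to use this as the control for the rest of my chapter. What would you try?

I'd first suspect a different wild-type background or assay, since even H99 stocks vary between labs. Twofold is within normal MIC variation, so I wouldn't rely on this control yet.

- Your wild type may be more susceptible than theirs. Ask the senders for the exact parent and their protocol, and request the older paper by interlibrary loan.
- The phenotype may depend on conditions. For CLSI testing, use RPMI-MOPS at pH 7.0 and 35°C, and read 50% inhibition at 72 hours. Count cells and plate to confirm about 1,000 to 2,500 CFU/mL, because OD can mislead with membrane mutants.
- The strain may be wrong or mixed, as nourseothricin only confirms the marker. PCR three single colonies for both junctions and loss of the coding sequence, with wild type alongside.
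- A suppressor may have arisen on the slant. Test those colonies separately and freeze them now.

Start with the PCR, then spot tenfold dilutions of both strains on YPD with 0, 2, 4, 8 and 16 µg/mL fluconazole at 30°C and 37°C. A clear difference on agar points to assay conditions, while disagreement between verified colonies suggests a suppressor. If the senders used a CO2 incubator, also compare air with 5% CO2, which increases fluconazole susceptibility and might affect the two strains unequally.

If a fresh isolate still matches its true parent, remake and complement the deletion in your background, or use another verified hypersensitive mutant as your control.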